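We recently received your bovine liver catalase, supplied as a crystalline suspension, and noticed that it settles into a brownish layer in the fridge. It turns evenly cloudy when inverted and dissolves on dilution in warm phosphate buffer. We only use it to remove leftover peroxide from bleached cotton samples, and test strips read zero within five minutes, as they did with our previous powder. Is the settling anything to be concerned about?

No, the settling is normal. A crystalline suspension consists of undissolved enzyme crystals, which sink on standing, and the brownish colour comes from catalase's haem groups. Yours resuspends evenly, dissolves on dilution and clears peroxide within the same time as your old powder, so you can carry on using it.

A few habits will keep it performing consistently:

- Invert the bottle gently until it is uniform just before each withdrawal. Most of the activity is in the crystals, so sampling from the top would underdose that batch.
- Keep it at 2 to 8 °C and don't freeze it, since freezing can reduce activity. Avoid shaking it to a foam, too.
- Dilute only what you need that day in phosphate buffer near pH 7, warming just that portion to no more than about 37 °C.
- Rinse and cool the cotton and bring it near neutral before adding enzyme, because hot, strongly alkaline bleach liquor inactivates it.

If you want to match your previous dose, calculate it in activity units. Multiplying the label's mg of protein per mL by its units per mg gives units per mL, and you may find you can use less.

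Your strips are all the ongoing check you need. Should clearance become noticeably slower under the same conditions with a fresh dilution, increase the dose or replace the bottle.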